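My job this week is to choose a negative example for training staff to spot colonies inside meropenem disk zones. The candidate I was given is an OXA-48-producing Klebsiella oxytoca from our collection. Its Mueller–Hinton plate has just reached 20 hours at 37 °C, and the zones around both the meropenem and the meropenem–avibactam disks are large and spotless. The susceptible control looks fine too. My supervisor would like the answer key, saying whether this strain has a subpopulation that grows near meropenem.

What would justify writing "negative" in the key? Today's plate cannot, because an OXA-48 producer may have survivors that take until the second day to form visible colonies. A large zone does not rule them out. I could end up teaching everyone that a positive strain is negative, so the key says "undetermined" for now.

I will record today's diameters for the susceptibility category, take pictures and return both plates to the incubator for another 20 hours. Tomorrow I will check closely against the pictures. The control zone has to remain empty, or I cannot discount drug decay and must redo the test. If colonies arise around meropenem while the avibactam combination stays clean, their growth probably depends on the enzyme.

Any discrete K. oxytoca colonies in the meropenem zone make this a positive, and I will need another candidate. Otherwise I can write "screen-negative at 40 hours". That still allows for very rare survivors, and the ideal reading time is unsettled, so I will request population analysis profiling before we adopt the strain permanently.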